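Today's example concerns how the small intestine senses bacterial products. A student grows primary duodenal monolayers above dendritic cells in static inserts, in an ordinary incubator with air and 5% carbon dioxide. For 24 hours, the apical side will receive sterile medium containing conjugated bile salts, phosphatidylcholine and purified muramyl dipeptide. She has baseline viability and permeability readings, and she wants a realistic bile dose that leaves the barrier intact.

Her natural plan is to check each ingredient alone and then confirm the mixture. When would that mislead her? It can fail when live commensals share a static, hypoxic chamber with bile. There, bile alone can kill the cells and bacteria alone can overgrow, while the combination stays healthy.

But her wells are sterile and aerated. Muramyl dipeptide cannot multiply, so there is no overgrowth for bile to restrain, and her cells do not face bile under hypoxia. The ordinary plan is right, and it goes as follows.

First, she prepares 0, 2, 4 and 8 mM bile salts, with one part phosphatidylcholine to four parts bile salt. She applies these to replicate inserts for the full 24 hours, with dendritic cells underneath. Other inserts receive her intended concentration of muramyl dipeptide alone.

Second, she stains for live and dead cells, because a dead sheet can still look continuous under brightfield.

Third, she measures Lucifer Yellow passage. Permeability is basal volume times basal concentration, divided by the product of area, time and apical concentration. She also collects basal medium to learn whether bile itself shifts her cytokine baseline.

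Fourth, she compares each treatment with medium-only wells, using replicate variation to set acceptable margins. If a bile dose kills cells or causes leakage on its own, she rejects it. If the muramyl dipeptide damages the barrier, she lowers its concentration.

Fifth, she picks the tolerated bile dose closest to the fasted level, about 4 mM. In air, that level is likely to pass, though she should check it with her own donor's cells.

Finally, she runs the chosen ingredients together once, in replicate, to confirm that the barrier holds, and then begins her signalling experiment.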